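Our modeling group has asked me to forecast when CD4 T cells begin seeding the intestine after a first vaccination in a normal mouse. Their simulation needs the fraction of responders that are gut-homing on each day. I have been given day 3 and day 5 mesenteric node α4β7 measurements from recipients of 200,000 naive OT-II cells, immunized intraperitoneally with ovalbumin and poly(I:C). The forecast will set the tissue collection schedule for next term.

The forecast depends heavily on the day 3 input, and mine comes from mice with far more precursors than normal. I might have called it conservative, assuming that crowding limits priming. In fact, transfers this large raise early α4β7 frequency. Entering it unchanged would probably predict too much early seeding and pull our collections forward.

Before fitting, I will request 5,000-, 50,000- and 200,000-cell groups under the same immunization, with nodes taken on both days. I will estimate the bias as high-dose minus low-dose percentage on each day, with confidence intervals. Subtracting my existing day 5 value from day 3 would confuse dose with time.

The simulation will get the 5,000-cell early fraction and its uncertainty. My day 5 value should remain usable, since the doses converge by then. I will not add a dose adjustment for exit, because relative egress shows no detectable dose dependence.

Even 5,000 OT-II cells only approximate a natural repertoire, so the schedule stays provisional until we count cells in the intestine itself.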